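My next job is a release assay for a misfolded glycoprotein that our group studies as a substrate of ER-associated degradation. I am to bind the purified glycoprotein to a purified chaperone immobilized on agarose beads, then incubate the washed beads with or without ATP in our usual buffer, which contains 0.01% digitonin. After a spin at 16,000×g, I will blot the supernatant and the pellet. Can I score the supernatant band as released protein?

The usual approach is to call everything in the supernatant released, and its flaw is that a 16,000×g spin can leave small membranes in suspension. With digitonin-permeabilized mammalian cells, those membranes can carry enclosed cargo even while PDI and BiP stay entirely in the pellet. The band is then only an upper bound on the free protein extracted, and I would need 30 minutes at 100,000×g and 4°C, plus an ERGIC-53 blot, before trusting it.

So where would membranes come from in my tubes? I have two purified proteins, agarose and buffer. There are no cells or microsomes, and nothing could enclose the substrate. The digitonin and the spin speed merely make this look like a cell fractionation.

I will pellet the beads, take the supernatant without drawing any up, and load equal proportions of both fractions. The tube without ATP will show background dissociation. I will score the supernatant band as released protein and report the increase with ATP.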